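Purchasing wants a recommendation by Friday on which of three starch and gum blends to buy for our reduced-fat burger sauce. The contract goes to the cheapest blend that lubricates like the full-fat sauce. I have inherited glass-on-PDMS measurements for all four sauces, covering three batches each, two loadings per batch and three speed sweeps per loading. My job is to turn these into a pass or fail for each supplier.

A pass has to mean that the sauces match after equal handling. By its second sweep, a sauce has already been sheared and held warm, and a thickened one may have shed most of its excess friction. If I write off sweep 1 as bedding-in, I could award the contract to a blend that matches only after breakdown. Pooling everything would also shrink its shortfall.

So I will confirm identical run conditions and keep the sweep numbers apart. For each sweep and speed, I will average the two loadings, then get a mean and standard deviation across batches. My comparison is D_k(v) = candidate mean − full-fat mean, for k = 1, 2 and 3, with the low-speed peak included.

I should also check the pin log. An initial drop occurring only on unused pins would suggest conditioning instead.

We need to agree on a tolerance beforehand. I will pass a blend only if its differences, allowing for uncertainty, stay inside it on all three sweeps. Whether it feels the same to eat still needs a tasting.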